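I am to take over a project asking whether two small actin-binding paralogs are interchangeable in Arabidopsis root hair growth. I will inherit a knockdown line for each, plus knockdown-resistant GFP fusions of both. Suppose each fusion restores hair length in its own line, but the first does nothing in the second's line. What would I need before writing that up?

My first instinct is to call them functionally distinct, since both fusions work in their own lines. But in cultured animal cells, a tagged actin-binding protein can pass that check and still fail to replace a paralog that its untagged form replaces. In roots, that is a risk I should test. I'll express the first protein untagged beside its fusion in both lines, measure hairs, and blot with an antibody against the protein. I'll claim distinct roles only if the untagged form is adequately expressed, rescues its own line and still fails in the other.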